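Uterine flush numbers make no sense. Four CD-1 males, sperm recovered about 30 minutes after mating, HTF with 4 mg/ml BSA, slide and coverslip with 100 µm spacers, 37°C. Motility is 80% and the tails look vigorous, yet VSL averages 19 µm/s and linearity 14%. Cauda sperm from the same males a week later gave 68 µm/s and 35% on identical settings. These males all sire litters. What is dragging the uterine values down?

My best bet is that many are stuck to the glass by their heads. Unlike cauda sperm, fresh ejaculated mouse sperm stick readily despite BSA, probably because accessory gland secretions alter their surface. Your figures imply a VCL of roughly 135 µm/s against 195 for cauda, so the heads are moving plenty but going nowhere.

Replay the videos with the tracks overlaid. Heads pivoting around a fixed point, even intermittently, mean tethering to glass, each other or mucus. Free cells making slow headway suggest viscous uterine fluid, my second choice. Paths that break or jump onto debris mean tracking errors, so tighten the size gates and exclude tracks under half a second. Deep, asymmetric bends in free cells suggest hyperactivation, which is less likely this early unless the samples waited in HTF.

Next time, flush gently into 0.5 ml of warm, equilibrated medium, avoiding the plug. Allow five to ten minutes for dispersal, then dilute from the clear upper layer to about 2 million/ml. Dip warm slides and coverslips in molten 0.5 to 1% agarose in water, drain, dry and rehydrate with warm medium. This isn't guaranteed, so compare with plain glass using fresh uterine sperm, aiming for about 10% stuck or less, and try poly-HEMA if it fails. Focus away from the surfaces and treat the cauda controls identically.

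If free cells stay slow, put cauda sperm into the supernatant from a spun flush. A drop in VSL implicates the fluid, while no change points to the recovered cells or their debris. Uterine sperm needn't match cauda values, so report the attached and progressive fractions and the free cells' median VSL, and compare uterine samples with each other.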